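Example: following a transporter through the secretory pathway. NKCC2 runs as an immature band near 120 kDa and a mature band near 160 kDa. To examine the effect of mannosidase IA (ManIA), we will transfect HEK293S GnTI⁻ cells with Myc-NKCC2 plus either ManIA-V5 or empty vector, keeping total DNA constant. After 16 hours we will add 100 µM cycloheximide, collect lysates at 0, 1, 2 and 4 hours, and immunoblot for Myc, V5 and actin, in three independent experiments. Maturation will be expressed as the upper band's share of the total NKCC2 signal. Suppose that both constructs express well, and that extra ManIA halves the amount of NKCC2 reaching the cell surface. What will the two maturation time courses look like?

Let's draw what makes the upper band. NKCC2 leaves the ER carrying high-mannose glycans and runs near 120 kDa. Golgi mannosidases trim these to Man5GlcNAc2, and GnTI then adds the GlcNAc required for building the complex glycans that shift it towards 160 kDa.

Now we look at our host. These cells lack GnTI, so processing stops at Man5GlcNAc2. NKCC2 can still cross the Golgi and reach the surface, but it will run at about the immature position and remain Endo H-sensitive. This removes essentially the whole signal we meant to measure. Extra ManIA cannot rescue it, because it acts before the missing step, and its trimming changes the mass too little to give a distinct mature band.

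Could cycloheximide mislead us too? It can deplete short-lived trafficking factors, and selective loss of the lower band can inflate the upper band's share. Those effects might matter in a glycosylation-competent host, but neither can create complex glycans here.

So we expect two flat, overlapping time courses at about zero, with no genuine 160 kDa band, even though ManIA halves surface delivery. The 120 kDa band may fade during the chase, perhaps faster with ManIA if it promotes degradation, but it mixes ER and post-ER protein. To measure maturation, we should use GnTI-positive cells such as ordinary HEK293, confirm that the upper band resists Endo H, and quantify each band separately. If we keep the present cells, we need surface biotinylation to see the delivery defect.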